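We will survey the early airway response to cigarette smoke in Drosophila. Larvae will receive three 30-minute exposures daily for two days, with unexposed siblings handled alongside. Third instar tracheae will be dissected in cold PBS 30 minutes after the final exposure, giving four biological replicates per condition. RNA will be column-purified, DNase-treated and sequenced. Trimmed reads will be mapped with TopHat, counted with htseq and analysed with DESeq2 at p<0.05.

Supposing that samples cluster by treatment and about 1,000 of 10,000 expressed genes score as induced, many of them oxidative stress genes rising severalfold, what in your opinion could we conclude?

Let's start with what this pipeline assumes. DESeq2 was built for bulk RNA counts from a few replicates, and its normalisation needs a large, stable background of genes. Dissected tracheae should supply that, even with a tenth of their genes induced, and the well-annotated fly genome maps readily.

Could our list be noise? If p<0.05 is unadjusted, 10,000 unchanged genes would give roughly 500 hits, about 250 of them upward. That could contaminate the marginal calls, so we should use adjusted values, but it falls well short of 1,000. Sequencing and mapping errors affect both groups alike, and chance would not produce both clustering by treatment and severalfold rises in one coherent pathway.

We also assume comparable tissue. Smoke might delay development or alter how much fat body comes along, but either would have to be substantial to mimic this signature, and siblings dissected at the same stage make that unlikely.

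So we can conclude that smoke exposure drives a broad transcriptional response in larval tracheae, with oxidative stress defence prominent. The exact gene count depends on the threshold, and the profile reflects two days of exposure together with the final dose, but the main finding stands.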